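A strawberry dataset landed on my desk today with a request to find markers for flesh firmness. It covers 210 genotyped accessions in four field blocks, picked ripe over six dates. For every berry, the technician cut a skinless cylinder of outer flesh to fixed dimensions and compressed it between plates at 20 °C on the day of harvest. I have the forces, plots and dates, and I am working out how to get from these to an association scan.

First I need adjusted genotype means, so I will fit force with genotype fixed and date and block random. Would hand scores be needed? They matter when an instrument squeezes intact berries, possibly mixing skin, flesh and size and obscuring genetic differences. These samples were skinless cylinders of equal dimensions, so the reading already isolates the tissue I was asked about. I will use the forces as my phenotype, check heritability as always, and scan the means with the usual correction for kinship and population structure, reporting any hits as flesh associations.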